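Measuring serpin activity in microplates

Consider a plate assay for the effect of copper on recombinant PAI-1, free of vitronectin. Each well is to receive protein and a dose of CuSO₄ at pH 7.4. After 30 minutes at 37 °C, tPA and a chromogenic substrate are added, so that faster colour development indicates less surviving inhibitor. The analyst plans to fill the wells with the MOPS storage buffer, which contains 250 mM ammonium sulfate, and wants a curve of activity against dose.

High ammonium sulfate suppresses copper inactivation of free PAI-1, so this plate would make the protein look resistant. The suppression occurs during incubation, whatever the readout. At 250 mM salt, halving activity can take over 1 mM copper, against roughly 150 µM at 100 mM.

Use 50 mM MOPS with 100 mM ammonium sulfate in every well, counting salt from the stock. Cover zero and 5–1000 µM copper, readjusting to pH 7.4. Include matching tPA-only wells, normalise inhibition to incubated copper-free PAI-1, and choose the dose from this low-salt curve.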